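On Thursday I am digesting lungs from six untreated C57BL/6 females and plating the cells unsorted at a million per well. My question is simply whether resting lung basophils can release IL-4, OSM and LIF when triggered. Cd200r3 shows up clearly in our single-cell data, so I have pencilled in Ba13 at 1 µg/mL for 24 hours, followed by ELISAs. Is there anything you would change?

That design could make responsive basophils look inert. Despite the transcript, Ba13 at that dose can leave all three cytokines at control levels in digested lung. Stimulate through FcεRIα with MAR-1 at 1 µg/mL, which works on unprimed cells from naive mice. Take supernatants at 3 hours, when background is lower, because the rise in LIF is gone by 24. Experience varies among labs, so keep Ba13 in neighboring wells on Thursday, with isotype and untreated controls, and see which antibody lifts IL-4 above its isotype.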